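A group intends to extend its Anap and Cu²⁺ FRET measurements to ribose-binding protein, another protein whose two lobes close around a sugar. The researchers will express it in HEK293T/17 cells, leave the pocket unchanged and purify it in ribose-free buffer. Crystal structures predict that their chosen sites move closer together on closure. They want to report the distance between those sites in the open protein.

Show that ribose changes the FRET as predicted before calling the purified protein open.

**Why is washing insufficient evidence?**

Anap-labeled maltose-binding protein (MBP) with a wild-type pocket, made in these cells, can read closed and fail to answer maltose after extensive washes and ion exchange. That behavior has not been established for ribose-binding protein, but it makes a response test the sensible starting point.

**How is the test done?**

Measure copper quenching without ribose and with a saturating amount, including a construct with no acceptor site. Calculate E = 1 − f/f₀, where f and f₀ are the fractions of fluorescence remaining in the test and control proteins. Convert using r = R₀(1/E − 1)^(1/6), where R₀ is the Förster distance. Ribose should shorten r by approximately the crystallographic amount.

**What if both readings match the closed structure?**

In MBP, the remedy is the pocket-weakening mutation W340A, which reads open without maltose and closed at 10 mM. Here, a comparable weakening mutation is the first thing to try. Titrate ribose again, and report an open distance only from a construct that switches.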